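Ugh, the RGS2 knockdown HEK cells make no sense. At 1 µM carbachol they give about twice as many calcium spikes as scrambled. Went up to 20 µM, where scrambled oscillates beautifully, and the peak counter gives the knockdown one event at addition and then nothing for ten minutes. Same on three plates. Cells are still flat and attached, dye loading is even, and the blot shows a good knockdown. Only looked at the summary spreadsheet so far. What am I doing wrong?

Probably nothing. My bet is that at 20 µM the knockdown cells go into a sustained calcium plateau, which the peak counter scores as one event. RGS2 restrains Gq, so losing it should make carbachol more effective. That gives faster spiking at 1 µM, but can push cells beyond their oscillating range at 20 µM.

Plot the raw traces for a dozen cells per condition, normalized to the pre-addition baseline. Turn off any rolling baseline correction, which can erase a plateau. If the signal rises and stays high, you have your likely answer. Check that ionomycin drives it higher still, because a saturated dye or detector could hide oscillations. If it doesn't, reduce the exposure for clipped pixels or use a lower-affinity dye.

If the signal instead returns to baseline and stays there, consider store depletion or receptor desensitization. Ionomycin in calcium-free buffer will release little calcium if the stores are empty.

Next time, run 0.1 to 30 µM carbachol in half-log steps, scoring cells as silent, oscillating or plateaued, and measure area under the curve too. I'd expect the knockdown to make both transitions at lower doses. Adding 1 to 10 µM atropine during a plateau should collapse it, confirming ongoing receptor signaling.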